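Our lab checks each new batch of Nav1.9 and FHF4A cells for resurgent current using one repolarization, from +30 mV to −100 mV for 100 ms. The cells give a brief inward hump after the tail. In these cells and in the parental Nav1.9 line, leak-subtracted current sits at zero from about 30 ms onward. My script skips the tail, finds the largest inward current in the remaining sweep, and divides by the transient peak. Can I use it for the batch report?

Keep your script as it is. A broad peak search misleads in Nav1.9 at voltages where a sustained current, probably window current, builds over tens of milliseconds and competes with the fast resurgent hump. At your test voltage, both lines return to zero and remain there, so nothing late competes with it.

Continue excluding the tail according to its duration in the parental line. Report 100 × (largest remaining leak-subtracted inward current)/(peak transient current), and state that the value was measured at −100 mV.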